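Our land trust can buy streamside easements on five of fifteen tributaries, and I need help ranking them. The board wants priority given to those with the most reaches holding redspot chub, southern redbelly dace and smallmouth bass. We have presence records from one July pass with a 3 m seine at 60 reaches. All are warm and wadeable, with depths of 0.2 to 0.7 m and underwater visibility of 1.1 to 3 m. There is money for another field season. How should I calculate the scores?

The usual approach is to total the reaches where each species was caught and sort the tributaries. That treats every empty net as an absence, although a small seine readily misses these fishes. It also detects less in cloudy or fast water, so your ranking could reward streams that are simply easy to sample.

The largest improvement will come from snorkeling next season, which often detects such species two to three times as often.

1. Measure horizontal visibility at each visit and snorkel whenever it is above 1 m. Include your haziest tributaries, because poor clarity penalizes the seine as well. Extra depth, up to around 0.4 m, improves snorkeling without helping the net. Reserve capture for visibility under 1 m, overly shallow reaches and doubtful identifications.

2. Search 100 to 200 m per reach in good daylight, using one or two observers in lanes according to width. Travel upstream at about 2 m per minute through all wadeable habitat, and inspect shallow margins slowly on foot.

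3. Survey every reach at least twice that summer, measuring clarity, depth, velocity and temperature.

4. Seine a subset after snorkeling, so that the disturbance cannot affect the swim. The methods sometimes perform about equally, and this checks the advantage locally.

5. Fit an occupancy model to the new season's records. Make logit detection depend on species, method, the four covariates and depth squared, with species, clarity and depth effects varying by method.

6. Give each species a value of 1 where it was detected. Elsewhere, use ψq / (1 − ψ + ψq), where ψ is its estimated occupancy probability and q is the product of (1 − p) over that reach's surveys, with p the fitted detection probability.

7. Sum those values across species and reaches within each tributary, allowing for any unequal coverage, and carry the model's uncertainty into the totals. If fifth and sixth place cannot be separated, revisit their reaches with the highest q before the board commits its money.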